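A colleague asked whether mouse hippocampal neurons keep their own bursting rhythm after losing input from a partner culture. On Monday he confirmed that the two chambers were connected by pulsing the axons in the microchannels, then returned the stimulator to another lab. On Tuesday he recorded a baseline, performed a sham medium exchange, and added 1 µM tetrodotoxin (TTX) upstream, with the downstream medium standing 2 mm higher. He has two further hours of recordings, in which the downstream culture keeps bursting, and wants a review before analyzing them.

Upstream TTX is the standard way to remove a network's input, and its weakness is that it can also disable the axons in the channels. That matters when those axons must be stimulated with the drug present. Most evoked responses can then disappear, probably through seepage, while downstream spontaneous firing looks normal. The remedy in that case is upstream CPP and CNQX at 50 µM each, which spare conduction.

Here, all stimulation ended the day before the drug went in. Tuesday's measurement concerns spontaneous firing and needs no excitable incoming axons. TTX was the right choice, and he should continue with the ordinary analysis.

1. Confirm that the upstream electrodes fell silent, since the conclusion depends on the input being gone.
2. Check that the fluid levels were logged as heights, because wells can differ in shape. Pressure equals density × gravity × height difference, so his 2 mm supplies about 20 Pa against drug entry into the downstream chamber.
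3. Drop the first 20 minutes after each exchange, when handling itself can disturb firing.
4. Measure downstream burst frequency and spikes per burst over equal stretches of the baseline, sham and TTX recordings, using the same detection settings.
5. Treat large and small bursts separately, so that a change in one class is not lost in the average.
6. Compare any change under TTX with the change after the sham, taking each device as one replicate.

Downstream spontaneous firing can stay stable for about three hours under upstream TTX, so his recording length is reasonable. Support for that duration is limited to one device design, and plotting his own firing rate against time will reveal any drift. If the bursts persist while the upstream chamber is silent, he can report that the downstream network generates them without upstream spikes. There is no need to repeat the work with different drugs.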